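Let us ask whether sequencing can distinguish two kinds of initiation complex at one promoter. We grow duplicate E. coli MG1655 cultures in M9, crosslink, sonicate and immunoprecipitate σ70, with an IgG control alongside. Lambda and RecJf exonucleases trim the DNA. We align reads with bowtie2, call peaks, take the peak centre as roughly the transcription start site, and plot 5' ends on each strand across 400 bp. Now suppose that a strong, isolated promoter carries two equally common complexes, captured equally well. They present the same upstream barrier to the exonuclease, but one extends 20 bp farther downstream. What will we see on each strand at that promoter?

Let's draw the promoter with transcription running left to right, so the top, nontemplate strand has its 5' end on the left. Lambda exonuclease digests 5' to 3', and RecJf removes single-stranded DNA in the same direction. On the top strand, digestion therefore approaches from upstream and stops at the upstream barrier. On the bottom, template strand, it approaches from downstream and stops at the downstream barrier. The 5' ends we plot mark those stops.

Now we add our two complexes. Their upstream barriers coincide, so their top-strand reads pile up together. Their downstream barriers differ by 20 bp, so their bottom-strand reads fall into two piles. Since the complexes are equally common and equally captured, those piles should contain similar numbers of reads.

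Could ragged stopping blur them together? Exonuclease borders typically spread over roughly a few bases, and the spread would have to approach the 20 bp separation to hide the split. At a strong, isolated promoter, we should resolve it provided we avoid heavy smoothing. We might also worry that the peak centre is not the true start site. It could well be offset, but at one promoter that shifts every coordinate equally and changes neither the number of peaks nor their spacing.

We should therefore see one upstream peak on the nontemplate strand and two downstream peaks, 20 bp apart, on the template strand. Each downstream peak should hold about half of that strand's signal, and ideally about half the area of the shared upstream peak. If the gene runs the other way in the reference, the plus and minus labels swap. We can distinguish the two footprints, although placing their edges relative to +1 requires an independently mapped start site.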